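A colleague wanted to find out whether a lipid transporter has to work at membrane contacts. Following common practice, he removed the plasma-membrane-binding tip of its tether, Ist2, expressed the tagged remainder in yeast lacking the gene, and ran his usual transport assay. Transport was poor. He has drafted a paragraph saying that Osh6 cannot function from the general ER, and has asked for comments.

That conclusion would blame location for what may be a loss of working protein. Ist2 cut this way can form apparent aggregates instead of spreading through the ER. Another plasma membrane anchor restores it, implying that its disordered tail needs two attachments. Reports from different labs are mixed, so he should image his construct beside full-length Ist2 and an ER marker. If it is faint or punctate, he should pilot an untested alternative, residues 704–761 joined through a spacer to a reliable ER resident, and verify Osh6 recruitment before assaying again.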